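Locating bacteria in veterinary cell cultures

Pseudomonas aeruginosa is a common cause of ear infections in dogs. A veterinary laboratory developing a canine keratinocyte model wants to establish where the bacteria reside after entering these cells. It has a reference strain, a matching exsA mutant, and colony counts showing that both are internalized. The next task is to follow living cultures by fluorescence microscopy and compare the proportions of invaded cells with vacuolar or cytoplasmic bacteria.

Such images usually arise by killing extracellular bacteria and then inducing GFP with arabinose, so that only survivors glow. Yet induction can reduce type III secretion system (T3SS) activity and cytoplasmic spread in plasmid-bearing bacteria. The exsA mutant remains vacuolar regardless, so identical treatment tends to understate the difference.

Label the reference strain with a T3SS-promoter GFP reporter, and reserve inducible GFP for the mutant, which cannot activate that promoter. Infect at a multiplicity of 10. Introduce 200 µg/mL amikacin and propidium iodide at 3 hours, followed by 1% L-arabinose in mutant wells 30 to 45 minutes later. Score location in living invaded cells hourly from 4 to 20 hours. Brightness is not comparable between labels.

The reporter misses T3SS-off bacteria, so a complete distribution requires inside/outside antibody staining of fixed companion wells.

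Support for this effect is confined to one bacterial background and construct. In a new model, first compare the reference strain's spread under each label. Also examine density-normalized secreted proteins after 2 mM EGTA, testing all four combinations of inducible plasmid and arabinose.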